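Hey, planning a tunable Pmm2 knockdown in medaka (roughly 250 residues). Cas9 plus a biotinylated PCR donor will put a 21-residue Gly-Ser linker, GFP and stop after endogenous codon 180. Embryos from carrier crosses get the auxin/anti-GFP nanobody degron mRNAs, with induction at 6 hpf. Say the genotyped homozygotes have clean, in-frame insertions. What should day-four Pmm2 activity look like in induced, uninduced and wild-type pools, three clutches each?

I picture a ribosome on the edited message. It makes 180 residues of Pmm2, continues through the linker and GFP, and stops. The last 70 or so residues are never made, however clean the insertion.

Could the enzyme manage without them? Pmm2 has a cap domain inserted into a catalytic core built from both ends of the chain. The missing quarter supplies part of that core, including conserved residues for magnesium and phosphate binding. I would expect an inactive, possibly unstable protein, even if its GFP glows. When auxin arrives at 6 hpf, the degron removes something that already doesn't work.

Meanwhile, the homozygous embryo lives on normal Pmm2 protein and mRNA deposited by its carrier mother. That enzyme has no GFP, so the nanobody ignores it. It may carry the embryo through early development, making the allele look tolerated, but it dwindles regardless of induction.

At day four, I therefore expect induced and uninduced homozygous pools to have similarly low activity, far below wild type in all three clutches. Any remainder should be mostly maternal, and both groups may be developing abnormalities. GFP could fall with auxin without activity following it. For a tunable knockdown, I would move the linker and GFP to just before the native stop, or include the remaining coding sequence in the donor ahead of the linker, then confirm that uninduced homozygotes retain near-normal activity.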